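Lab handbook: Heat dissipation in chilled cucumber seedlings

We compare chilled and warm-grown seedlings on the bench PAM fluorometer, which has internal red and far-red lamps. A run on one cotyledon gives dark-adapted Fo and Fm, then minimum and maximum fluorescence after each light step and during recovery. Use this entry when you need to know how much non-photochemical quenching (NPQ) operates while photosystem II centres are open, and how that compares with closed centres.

Quenching lowers open-centre fluorescence only slightly, because it competes with fast photochemistry. Small errors in Fo′ therefore matter greatly. In some fluorometers the internal far-red lamp raises the measuring-light intensity, so simply comparing Fo′ with Fo misses real quenching.

1. Toggle far-red on an inert fluorescent standard at your working settings, and calculate g = signal on / signal off. Check a non-fluorescent blank for additive offsets. A cotyledon cannot serve as the standard, because far-red changes its centre closure.

2. Record dark-adapted Fo and Fm, then apply several red intensities. Red light avoids chloroplast movement.

3. After each intensity, read Fo′ during about ten seconds of far-red, then F′ immediately before a saturating pulse and Fm′ during it. Pulse every 30 seconds through five minutes of recovery to sample declining quenching.

4. Divide everything recorded under far-red by g, unless g is 1. Take most care here: when Fo′ lies about 5% below Fo, a 2% inflation hides over a quarter of the quenching.

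5. Subtract a constant photosystem I signal from every reading, since leaving it in also lowers NPQ. Measure it for your detection band, or try values around 30% of Fo.

6. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1. The factor Fm/Fo puts both on one scale.

7. Regress Fm/F′ − 1 on NPQclosed, because quenching can relax during reopening whereas these pairs fall within a second. The slope should match NPQopen/NPQclosed, and the intercept should approach Fm/Fo − 1. Omit readings under actinic light, since centres must be almost fully and equally open.

8. Fit each cotyledon separately, because photoinhibition and state transitions can shift intercepts. Do not borrow a ratio from another species, as it may not hold in cucumber.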